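Does a weak signal mean that little is there?

Stripping sugars from a protein with the enzyme PNGase F can erase its band on an antibody blot, although a general stain still shows the protein. The enzyme also alters the amino acid that held the sugar, which possibly spoils the antibody's binding site.

DNA from phage T4 reads low in a fluorescent dye assay, probably because sugars on its bases hinder the dye. Anyone mixing genomes for sequencing by those readings adds too much T4.

Both measurements respond to a molecule's chemical state as well as its amount.

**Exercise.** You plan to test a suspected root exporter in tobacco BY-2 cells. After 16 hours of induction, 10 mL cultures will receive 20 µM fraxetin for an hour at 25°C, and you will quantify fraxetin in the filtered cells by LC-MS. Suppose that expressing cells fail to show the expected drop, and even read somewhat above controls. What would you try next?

**Solution.** This assay also follows one state of a molecule that can be altered, so whatever is altered leaves the count. The fraxetin peak corresponds to the band or the fluorescence, and the overlooked material is fraxetin to which the cells have attached sugar. These stored glycosides can exceed the free pool.

The comparison predicts an undercount. It couldn't tell you that, in BY-2 cells, an exporter can raise free fraxetin while cutting glycosides severalfold. Why the free pool rises, and how often, is unsettled, but you risk abandoning a real exporter. A fixed correction factor won't help, because the missed share differs between lines.

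Repeat the feeding at equal cell density, freezing both cells and medium immediately after filtration. Find derivatives by comparing fed and unfed controls, looking for 162.053 Da per added hexose, and calibrate them against fraxin. Sum the moles of parent and conjugates in cells (C) and medium (M). Provided that C + M accounts for a similar share of the dose in each line, a lower C/(C + M) than in controls, with more in the medium, supports export.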